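A pharmacologist mapping binding sites with a light-activated drug analogue naturally assumes that excess parent drug will block labelling at every real site. With weak, greasy drugs, some real sites stay labelled, possibly because the analogue binds more tightly.

A biochemist may likewise insist that two subunits of a membrane complex each recover the other in antibody pull-downs. True partners often work only one way, perhaps because they separate during capture. Both mistake a common property for a universal one.

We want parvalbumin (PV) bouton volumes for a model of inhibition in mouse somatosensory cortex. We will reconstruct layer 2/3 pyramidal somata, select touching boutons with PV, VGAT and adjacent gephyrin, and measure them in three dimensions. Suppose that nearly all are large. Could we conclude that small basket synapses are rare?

The sample is filtered before measurement, so its uniformity could come from the filter.

- Gephyrin corresponds to blocked labelling or two-way recovery.
- Gephyrin-poor synapses correspond to rejected sites or subunits.

The conclusion would be unsafe. Gephyrin can be undetectable at 20–35% of verified somatic inhibitory synapses, and positive boutons can be nearly twice the volume of negative ones. The model would inherit oversized terminals.

Because results differ between labs, test this in your material. Select PV/VGAT boutons with GABA-A receptor α1 between them and the soma, and vary the size cutoff. Record gephyrin afterwards, compare volumes with and without it, and verify some negative contacts by electron microscopy.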